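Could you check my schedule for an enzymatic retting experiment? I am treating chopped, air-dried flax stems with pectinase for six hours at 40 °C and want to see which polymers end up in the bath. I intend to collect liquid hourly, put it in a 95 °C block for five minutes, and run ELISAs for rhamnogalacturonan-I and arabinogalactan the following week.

Swap the hot block for an ice bucket. Heating liquid from raw plant material can cost you much of both signals, probably because these glycans are attached to proteins that precipitate. Having the stems out already is unlikely to help.

Give each sample five minutes on ice, centrifuge at 4 °C, filter cold, then snap-freeze and keep it at −80 °C. The effect is known from limited work on grasses, so test flax by splitting enzyme-free bath samples and heating half. Use the block only for antibodies where the halves differ no more than replicates do.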